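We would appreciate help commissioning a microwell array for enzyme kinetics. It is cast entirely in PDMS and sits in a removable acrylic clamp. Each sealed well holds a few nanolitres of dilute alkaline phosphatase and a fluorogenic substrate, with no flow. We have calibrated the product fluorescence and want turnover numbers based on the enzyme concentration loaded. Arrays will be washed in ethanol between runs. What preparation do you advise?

Such small wells have plenty of wall per unit volume, so adsorption can make the loaded concentration misleading. I would line them with the phosphorylcholine copolymer Lipidure-CM5206.

Success depends chiefly on the carrier liquid. A simple ethanolic solution can leave protein binding practically undiminished. Use 0.5 wt% in 1:9 ethanol/chloroform by volume, which gives a wash-resistant, heat-tolerant finish, presumably by swelling the PDMS so that polymer lodges within it.

Remove the acrylic clamp, which chloroform would attack, and finish any plasma bonding. Under a fume hood, make up 14.3 mg polymer with 0.2 mL absolute ethanol and 1.8 mL chloroform in glass. Fill and empty the wells, first trying brief exposures on a reject casting. Wait for constant weight and restored well dimensions, then rinse with buffer.

Performance with your enzyme in static wells is unestablished. Incubate treated and plain arrays with fluorescent albumin, rinse, and compare wall brightness at matched settings. Then check enzyme rates against a bulk assay, both initially and after your washing routine.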